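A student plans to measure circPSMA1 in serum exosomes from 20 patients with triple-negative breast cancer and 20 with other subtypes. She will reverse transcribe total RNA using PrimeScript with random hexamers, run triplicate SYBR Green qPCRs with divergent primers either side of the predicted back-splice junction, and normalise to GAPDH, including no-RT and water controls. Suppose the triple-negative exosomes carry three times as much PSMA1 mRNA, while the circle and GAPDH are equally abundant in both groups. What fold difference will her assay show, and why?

The RNA has not been treated with RNase R, so random hexamers will copy both linear and circular PSMA1, and the triple-negative samples will contain three times as much linear cDNA. That matters only if the primers can amplify it. On a linear template, divergent primers point away from each other and give no exponential product. They face each other only across the back-splice junction, which the ordinary mRNA lacks.

Template switching during reverse transcription can occasionally mimic such a junction, but it is rare and would have to rival the real circle in abundance to shift the result. Nor will the extra mRNA compete appreciably for reagents, which are in great excess over the tiny amounts of RNA in serum exosomes.

The circle and GAPDH will therefore each give the same average Ct in both groups for equal input, making ΔΔCt about zero. Her assay will show a fold difference of about 1, within sampling variation, correctly reporting that the circle is unchanged.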